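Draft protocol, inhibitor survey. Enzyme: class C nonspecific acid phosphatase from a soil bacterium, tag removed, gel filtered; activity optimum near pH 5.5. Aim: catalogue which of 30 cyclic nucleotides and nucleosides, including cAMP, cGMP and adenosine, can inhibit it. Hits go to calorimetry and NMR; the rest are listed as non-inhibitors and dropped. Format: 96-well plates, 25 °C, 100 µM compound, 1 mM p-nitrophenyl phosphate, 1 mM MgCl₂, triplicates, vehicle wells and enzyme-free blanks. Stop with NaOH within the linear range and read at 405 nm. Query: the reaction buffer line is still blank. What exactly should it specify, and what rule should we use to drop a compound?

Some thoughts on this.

The obvious entry is acetate at pH 5.5, but your aim is to find what can inhibit, and a negative is final. So I need to ask when a real inhibitor would leave the yellow signal unchanged. Compound absorbance and spontaneous hydrolysis are small concerns given these compounds and your blanks. Phosphate could inhibit and citrate could bind the magnesium, but both are easily avoided.

The less secure step is assuming that the best pH for turnover also reveals binding. The optimum reflects the protonation needed for catalysis on your substrate, while a nucleoside or cyclic nucleotide may prefer a different state of the active site. These compounds mostly keep the same charge between pH 5.5 and 7.5, but enzyme groups may not, and a secreted soil enzyme can encounter both conditions. An inhibitor that works near neutrality could look inert at 5.5 with every control behaving perfectly. I can't say that happens here, but I think it is plausible enough to rule out discarding compounds at one pH.

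Substrate competition could also hide hits, since 1 mM may be well above Km. Finally, these enzymes can transfer phosphate to nucleosides, so faster nitrophenol release could signal an interaction too.

I would specify two parallel buffers, 50 mM sodium acetate at pH 5.5 and 50 mM HEPES at pH 7.5, both adjusted at 25 °C, containing 1 mM MgCl₂ and matched for ionic strength with NaCl. Adjust enzyme or incubation time to obtain a linear signal in each. Measure Km in both, and lower the substrate to Km wherever 1 mM exceeds it.

Drop a compound only if, at both pH values, its 95% confidence interval lies within 80 to 120% of the matching vehicle activity. Repeat borderline cases, follow up hits at the pH where they acted, and list the rest as showing no inhibition at 100 µM under these conditions.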